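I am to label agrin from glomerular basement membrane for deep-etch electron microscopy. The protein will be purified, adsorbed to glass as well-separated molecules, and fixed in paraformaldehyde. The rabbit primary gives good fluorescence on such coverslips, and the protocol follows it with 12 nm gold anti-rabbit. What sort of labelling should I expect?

A large probe and a matrix protein make me pause, because a reagent does nothing if it is shut out from where it must act. I recall that feeding a wall precursor fails to yield *Vibrio natriegens* mutants that need it, possibly because it never gets inside. In kidney sections, agrin can attract very little gold secondary despite bright fluorescence, probably because the surrounding mesh excludes the conjugate. There I would put an unconjugated antibody between primary and gold.

But exclusion needs a mesh, and purification will have removed it. These molecules will lie directly in the labelling solution, with their bound primaries exposed.

So I expect ordinary labelling, with gold beside a proportion of the molecules and little on bare glass. I'll keep the two-layer protocol, with its BSA block and usual no-primary coverslip.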